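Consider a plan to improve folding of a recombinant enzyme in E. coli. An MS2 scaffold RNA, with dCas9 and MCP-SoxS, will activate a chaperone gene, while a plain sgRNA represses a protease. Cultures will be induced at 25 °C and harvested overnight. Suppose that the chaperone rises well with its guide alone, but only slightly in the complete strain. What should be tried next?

A part that works alone and falters in company may be losing something that its companion also requires. If that supply is fixed, the stronger binder prospers at the weaker one's expense. In purified yeast mismatch repair, a sensor protein nearly silences a polymerase's background activity, possibly by monopolising the clamp that both bind.

The common requirement here is dCas9, which plain sgRNA appears to capture more effectively than scaffold RNA does. Weak activation may therefore have nothing to do with the protease, and inferring a regulatory link, or screening new chaperone guides, could waste weeks.

The effect is not seen consistently across laboratories, so first substitute an sgRNA with no binding site. If activation still falls, competition is likely. Extra dCas9 is a poor answer, as it is toxic at high levels. Instead, move the protease spacer onto the activator's scaffold, such as b2 with one 3′ MS2 hairpin. Bound downstream of the promoter, this guide can repress despite recruiting SoxS. Keep both guides moderately expressed and supply enough MCP-SoxS for the pair. Then confirm protease knockdown, and repeat the targetless control, which should now leave chaperone activation unchanged.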